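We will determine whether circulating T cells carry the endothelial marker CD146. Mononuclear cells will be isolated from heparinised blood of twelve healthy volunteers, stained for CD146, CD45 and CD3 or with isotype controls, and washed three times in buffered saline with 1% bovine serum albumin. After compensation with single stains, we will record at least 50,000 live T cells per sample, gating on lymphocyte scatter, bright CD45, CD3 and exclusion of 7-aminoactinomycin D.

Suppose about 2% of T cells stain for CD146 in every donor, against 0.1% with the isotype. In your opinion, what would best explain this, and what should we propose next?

Two per cent of 50,000 T cells is 1,000 events, against about 50 with the isotype. Blood contains roughly a million T cells per millilitre, so the result implies about 20,000 positive cells per millilitre.

A T cell attached to an endothelial cell could register as positive for CD3, CD45 and CD146 together. However, healthy blood holds only roughly one to a few tens of endothelial cells per millilitre. Even if every one survived isolation, bound a T cell and fell within the lymphocyte gate, the supply would be about a thousandfold too small.

Nonspecific binding would have to be twenty times the isotype background, which is unlikely with dead cells excluded, monocytes largely gated out and a matched control. Adherent endothelial vesicles are more plentiful than whole cells, but each carries little antigen, so they would more likely cause a faint shift than a consistent, distinct subset.

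The best explanation is a real, small population of T cells expressing CD146, which is not exclusive to endothelium and is associated with activated and effector memory T cells. The next proposal should be to sort single CD146-positive and CD146-negative T cells and measure MCAM mRNA, which encodes CD146, alongside an endothelial transcript such as VE-cadherin. MCAM without the endothelial transcript would confirm that the cells make it themselves. Staining for CD4, CD8, CD45RO and CCR6, followed by IL-17 and endothelial adhesion assays, would then define their identity and function.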